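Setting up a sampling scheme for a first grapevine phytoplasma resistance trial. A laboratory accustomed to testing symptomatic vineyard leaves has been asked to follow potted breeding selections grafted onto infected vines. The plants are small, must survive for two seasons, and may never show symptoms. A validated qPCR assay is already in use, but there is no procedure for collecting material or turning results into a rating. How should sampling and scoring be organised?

Sample on a fixed schedule regardless of symptoms, and rate phytoplasma load separately from damage.

1. Aim for eight to ten infected grafts and three to five healthy grafts per selection, randomised with a susceptible standard such as Chardonnay. Confirm that each source vine is positive before grafting.
2. Sample in early and late summer of both seasons, skipping the first date if plants are too small. Late samples matter most, because spring titres are low.
3. Pool veins and petioles from three mature leaves at different positions on each plant, since distribution is patchy. Extract a fixed weight, using fresh blades, and first check that your method works at 100 to 200 mg.
4. Keep one shoot on each stock and test it too. Vines can recover, and a negative scion on a negative stock tells you nothing.
5. Record the proportion infected, titre normalised to a grapevine gene, shoot growth, cane ripening and symptoms from 0 to 3.

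Call a selection provisionally resistant if titre stays undetectable or well below the standard in both seasons, with tenfold a reasonable starting threshold. Tolerant means substantial titre with near-normal growth, and susceptible means infection with damage. Leave it unrated if the standard fails or fewer than five valid plants remain. Confirm promising selections by vector challenge, because grafting bypasses resistance to the insect.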